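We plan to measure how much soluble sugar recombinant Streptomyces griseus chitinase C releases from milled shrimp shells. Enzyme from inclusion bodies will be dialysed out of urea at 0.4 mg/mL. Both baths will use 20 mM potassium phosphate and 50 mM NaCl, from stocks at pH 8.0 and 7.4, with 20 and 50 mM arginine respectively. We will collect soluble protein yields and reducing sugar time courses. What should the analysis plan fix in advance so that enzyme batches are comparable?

Every batch will be refolded in baths whose phosphate pH is set first, with arginine free base added afterwards and no further titration. We will log the pH on both sides of that addition and accept final readings around 10–10.5 as intended. Standardizing the finished baths to the stock pH would be counterproductive, since practical experience with this enzyme is that arginine then stops suppressing aggregation. Poor refolding could then be mistaken for poorly digestible shells. Sugar release will be compared at one digestion pH, using only enzyme from untitrated baths.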